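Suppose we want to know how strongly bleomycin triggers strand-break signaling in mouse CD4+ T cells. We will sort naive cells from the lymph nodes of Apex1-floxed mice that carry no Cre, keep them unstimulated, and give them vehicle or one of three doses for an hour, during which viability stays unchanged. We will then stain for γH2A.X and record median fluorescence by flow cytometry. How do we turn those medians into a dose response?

Subtract each mouse's vehicle median from its treated medians, and plot the differences against dose.

To see why, write the vehicle reading as F(0) = A + B, where A is autofluorescence plus nonspecific staining and B is baseline γH2A.X. Bleomycin breaks DNA, and kinases phosphorylate H2A.X around the breaks, adding a signal S(d) at dose d. A treated sample therefore reads F(d) = A + B + S(d). Aliquots from one mouse, stained together, share A and B, so S(d) = F(d) − F(0).

Equating a smaller signal with less damage can fail when proliferating T cells lack Apex1. In mouse lymph nodes, they can stain below wild-type cells while accumulating abasic sites. Labs differ on that result, so anyone comparing those genotypes should check the direction and measure the lesions directly.

A floxed gene without Cre is intact, however. These are resting, repair-proficient cells, and the question concerns strand-break signaling itself. Average S(d) across mice at each dose, and read a larger value as a stronger response.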